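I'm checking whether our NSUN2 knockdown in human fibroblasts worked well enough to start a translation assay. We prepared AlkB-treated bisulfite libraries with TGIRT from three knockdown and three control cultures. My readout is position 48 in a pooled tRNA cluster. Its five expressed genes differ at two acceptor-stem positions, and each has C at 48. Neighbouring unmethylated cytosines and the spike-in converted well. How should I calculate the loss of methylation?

You can use the pooled counts directly. Pooling creates false retention when some members encode a modified U at the queried position and TGIRT reads it as C. All five of your genes encode C48, so that source is absent, and there is no dilution to correct either.

Calculate C/(C+T) at this established m5C site for each culture. Compare the groups with cultures as replicates, and report relative loss as 1 − (mean knockdown retention/mean control retention), with a confidence interval. Use that estimate to decide whether to start the assay.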